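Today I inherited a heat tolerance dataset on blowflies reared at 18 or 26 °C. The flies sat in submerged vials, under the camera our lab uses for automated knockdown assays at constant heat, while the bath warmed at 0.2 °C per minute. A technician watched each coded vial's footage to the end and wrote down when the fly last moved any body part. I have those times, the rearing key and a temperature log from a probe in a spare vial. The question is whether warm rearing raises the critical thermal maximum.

Before converting anything, I want to know what decided that a fly had stopped. When software takes the last signal above a noise threshold borrowed from constant-heat assays, a water-bath ramp can give limits that are too high. The probable reason is that a bubble or flicker after coma gets counted as movement.

These times came from a person watching the fly itself. No activity threshold was involved, and a bubble drifting past a motionless fly would not have gone on the score sheet. I can use last movement in the ordinary way.

1. I'll match each vial code to its rearing temperature and run, and line up the video clock with the probe clock.
2. I'll read the probe temperature at each recorded time. That is the fly's critical thermal maximum. Using the log takes care of any lag between the vials and the programmed bath temperature.
3. I'll check the sheet for missing entries and for flies still moving when filming ended. Any such fly gives only a lower bound on its limit.
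4. I'll plot the individual values by rearing group and run to see their spread and catch transcription mistakes.
5. I'll fit a model of thermal maximum against rearing temperature, accounting for run, and inspect the residuals.
6. I'll report each group's mean and sample size, along with the warm minus cool difference and its confidence interval. The methods will give the starting temperature, the ramp rate and the technician's definition of the endpoint.

There is no reason to record dead flies for a noise calibration or to attach a warning about upward tracking bias, because the tracker contributed nothing to these numbers. If the warm-reared flies stop at clearly higher temperatures, I'll report that as greater heat tolerance under this ramp.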